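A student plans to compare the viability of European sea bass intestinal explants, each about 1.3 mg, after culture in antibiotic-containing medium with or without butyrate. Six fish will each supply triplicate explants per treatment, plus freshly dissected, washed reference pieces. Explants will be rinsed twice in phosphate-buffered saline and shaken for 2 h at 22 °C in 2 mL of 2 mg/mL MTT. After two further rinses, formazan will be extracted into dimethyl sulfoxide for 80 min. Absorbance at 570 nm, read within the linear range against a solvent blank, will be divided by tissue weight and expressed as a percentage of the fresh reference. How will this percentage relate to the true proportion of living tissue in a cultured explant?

Let's follow one explant. It leaves culture, loses medium and free butyrate in the rinses, then spends two hours shaking at 22 °C, comfortable for sea bass. It is roughly a millimetre across or thinner, with MTT in large excess, so we expect its living cells to keep reducing dye. Any weaker staining of the core should affect similarly sized references too.

Could dead tissue make as much colour? Once a cell's membrane fails, it loses NAD(P)H and cannot regenerate it, and our rinses remove leaked reductants. Residual thiols should give only a small background, while antibiotics and washing limit bacterial colour. To make dead pieces look healthy, these would have to rival two hours of active metabolism, which is unlikely. A heat-killed piece would measure that floor.

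We should also ask whether survivors work at their original rate. Culture or butyrate can shift reduction per cell, enough to blur small differences but probably not to conceal extensive death.

So we expect the percentage to track the living proportion approximately, with healthy explants near the reference and dead ones far below it. We should report it as metabolic viability relative to fresh tissue, since it is not an exact cell count.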